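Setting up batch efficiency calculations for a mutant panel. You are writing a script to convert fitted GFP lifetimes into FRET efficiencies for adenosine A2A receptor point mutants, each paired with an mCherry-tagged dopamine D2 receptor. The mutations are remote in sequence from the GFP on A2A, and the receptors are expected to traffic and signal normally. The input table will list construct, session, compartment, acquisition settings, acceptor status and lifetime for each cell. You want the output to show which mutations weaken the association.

A lifetime measured with acceptor reflects both FRET and the donor construct's starting lifetime. That starting value can differ between a wild-type receptor and a normally functioning mutant by as much as FRET changes it, though A2A constructs won't necessarily do so. The amino acid change could be behind such a gap, or so could another difference in the expressed fusion. A hard-coded wild-type τD would understate FRET for longer-lived donors and overstate it for shorter-lived ones.

1. Group rows by construct, session, compartment and settings, and require amplitude-weighted lifetimes.
2. Average about ten donor-only cells within each group to obtain τD.
3. For each cell with acceptor, use its lifetime as τDA and compute E = 1 − τDA/τD. Compare mutants on E.
4. Print the baselines together, and flag differing constructs for an emission scan. Permit pooling only when the differences are much smaller than the effect sought.
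5. Warn about negative efficiencies, without treating positive ones as validation.

When a mutant has no donor-only rows and no demonstrated match, have the script withhold its efficiency and request the missing sample.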